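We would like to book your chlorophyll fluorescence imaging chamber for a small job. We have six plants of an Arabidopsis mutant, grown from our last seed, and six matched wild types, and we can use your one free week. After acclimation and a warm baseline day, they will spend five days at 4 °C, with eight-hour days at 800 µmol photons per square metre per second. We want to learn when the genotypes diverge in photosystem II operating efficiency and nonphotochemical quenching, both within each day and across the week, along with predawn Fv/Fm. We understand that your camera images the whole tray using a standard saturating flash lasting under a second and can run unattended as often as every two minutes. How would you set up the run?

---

Your plants will receive every flash we use to measure them, so I would start with what one leaf experiences. Imaging every two minutes delivers 240 flashes per light period, or 3,600 over five cold days if left running around the clock.

Could the added light matter? At a typical several thousand µmol per square metre per second, the daytime flashes add only a few percent to the daily dose, so total light and heating are weak objections. Their intensity is more troubling. At 4 °C, carbon fixation and photosystem II repair are slow, and each flash pushes electrons toward acceptors that are already limiting. Photosystem I is known to be vulnerable to chilling and to repeated pulses, particularly in darkness, and it recovers very slowly.

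The leaf carries any damage into the night, when further flashes would disturb the relaxation needed for predawn Fv/Fm. Wild types would not cancel this out, because the mutant may be more sensitive, and the camera could then create or advance the divergence you want to time. That is only a risk, but whole-tray flashing leaves no unexposed plants to reveal it, and you have no seed for a repeat.

Would sparse sampling miss the answer? Quenching changes quickly after lights-on, but cold damage and acclimation mostly develop over hours, so only the morning needs closer spacing.

By the next dawn, the leaf may still hold sustained quenching. Using that morning's lowered Fm to calculate NPQ would hide the accumulated part, possibly by different amounts in each genotype. I would therefore calculate the weekly course against each plant's warm predawn Fm, reading it as total quenching, including photoinhibition.

I am fairly confident that about eleven flashes a day will resolve your question with little disturbance. On the baseline day and every cold day, take one predawn Fv/Fm image, then measure at 10, 30 and 60 minutes after lights-on and hourly thereafter, finishing just before dusk. Leave the rest of the night completely dark.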